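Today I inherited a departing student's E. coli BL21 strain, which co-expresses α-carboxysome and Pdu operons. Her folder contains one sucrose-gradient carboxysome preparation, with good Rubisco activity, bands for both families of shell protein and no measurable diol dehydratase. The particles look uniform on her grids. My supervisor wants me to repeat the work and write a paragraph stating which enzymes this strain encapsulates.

I nearly wrote "Rubisco only", but her procedure could have left a whole population behind. Similar particles need not purify together, and those Pdu bands may just reflect mixed shells. I'll halve the culture before breaking any cells and follow each established recipe exactly. With the cause of the selectivity unknown, I can't trust a hybrid.

For the carboxysome half, I'll wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃), then resuspend in TEMB with 10% CelLytic B and protease inhibitors. Twelve 30-second sonication bursts follow, with 30-second rests. I'll remove debris (12,000 × g, 10 minutes), collect particles (47,000 × g, trying 30 minutes), resuspend in TEMB and run 10–50% sucrose (105,000 × g, 30 minutes). Immunoblots should place them near 40%.

The Pdu half gets two washes in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. I'll mix that buffer 2:3 with B-PER II and use 25 mL per 400 mL culture, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. After 50 minutes of gentle shaking at room temperature, I'll clarify (12,000 × g, 10 minutes) and pellet (20,000 × g, 20 minutes). I'll wash with the buffer-detergent mixture, resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, and finish with three one-minute clearing spins at 12,000 × g.

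Then each product gets both enzyme assays, both shell blots and electron microscopy. If dehydratase is still missing, I'll search the lysate and discards before calling it unpackaged. This behaviour is documented only in Salmonella, so I'll measure selectivity and carry-over by taking single-operon strains through both procedures. I also need two-colour imaging of intact cells, since particles with both cargoes might escape either purification.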